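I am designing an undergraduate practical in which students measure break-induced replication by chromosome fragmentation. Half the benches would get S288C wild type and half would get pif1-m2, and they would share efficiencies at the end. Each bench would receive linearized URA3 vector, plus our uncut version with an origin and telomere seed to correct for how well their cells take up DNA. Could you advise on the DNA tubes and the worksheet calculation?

Replace the uncut vector with pRS416 at every bench. Although your seed-bearing circle requires no repair, it can leave pif1-m2 plates empty, and those students could not calculate an efficiency. The seed-free URA3 plasmid pRS416 transforms that strain.

Supply one tube with 100 ng of linearized vector and one with 100 ng of pRS416, for parallel transformations of the same competent cells. The worksheet should divide vector colonies by pRS416 colonies. Different controls give different efficiencies, so mixing them could exaggerate the mutant's defect. Have the wild-type benches generate the class reference with pRS416 as well.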